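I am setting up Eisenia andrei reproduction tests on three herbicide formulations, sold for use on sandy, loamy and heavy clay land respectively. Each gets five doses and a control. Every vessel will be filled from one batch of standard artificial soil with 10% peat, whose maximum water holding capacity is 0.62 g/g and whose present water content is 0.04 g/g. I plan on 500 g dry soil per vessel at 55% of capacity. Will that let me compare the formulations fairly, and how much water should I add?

Yes, your plan is sound. A shared percentage becomes misleading when worms are housed in soils with different pore sizes. A fine natural soil can be around −1,600 hPa at 60% of capacity, so comparisons across soils are matched at about −40 hPa (pF 1.6), often 65–80% of capacity. Your worms will all live in the same artificial batch, wherever the products are eventually sprayed. Equal water content and packing already give them equal suction, and the standard 40–60% range suits this substrate.

The target content is 0.55 × 0.62 = 0.341 g/g. Each vessel therefore needs 500 × (0.341 − 0.04) = 150.5 g of added water, including the dosing solution. Weigh out 520 g of the soil as stored to obtain 500 g dry mass.

Blend in each dose with a small part of the water, fill the vessels alike, and pour on the remainder. Record their starting weights and replace evaporation weekly, holding water content within 10% of the target. Then check control reproduction and compare the dose responses as usual.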